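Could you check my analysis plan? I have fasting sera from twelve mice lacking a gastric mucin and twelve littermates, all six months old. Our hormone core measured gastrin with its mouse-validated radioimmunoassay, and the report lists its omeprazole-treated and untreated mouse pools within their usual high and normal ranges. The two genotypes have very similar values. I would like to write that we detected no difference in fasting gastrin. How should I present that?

Go ahead with the ordinary comparison. A flat gastrin result is suspect when it comes from a human kit never shown to detect an elevation in mice. Your radioimmunoassay is validated for mice and its routine high and normal pools passed, so you need no further validation.

Take natural logs and calculate exp(mean ln knockout − mean ln littermate). Find the Welch 95% interval for the log difference and exponentiate its limits. Plot every animal. If the interval includes one, report no detected difference at six months, and state how large a change remains compatible with the data.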